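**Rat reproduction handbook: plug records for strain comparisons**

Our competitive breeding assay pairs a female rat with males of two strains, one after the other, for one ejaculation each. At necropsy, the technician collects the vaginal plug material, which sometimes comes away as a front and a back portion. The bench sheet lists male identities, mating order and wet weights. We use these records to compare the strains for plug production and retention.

A quick entry of "front, first male; back, second male" could make whichever strain mated second look like a poor producer. In bank voles, some of the second male's material can sit in the cervical portion alongside his rival's, despite a clean separation. That evidence is limited, and it gives no mixing rate for rats.

1. Write down each portion's position and weight, and the total, because these hold regardless of origin.
2. Mark both males' masses as missing if mixing is suspected or confirmed, because a balance cannot separate their contributions. Exclude these cases from production comparisons and state their number.
3. Keep them in the retention dataset, but flag visual scores as unconfirmed, because appearance does not prove whose material stayed.
4. Compare production using single matings after at least a week's rest, because those plugs have a known source. Substitute seminal vesicle mass only after confirming that it predicts such plug weights in our rats.
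5. Arrange isotope labelling of one male beforehand if origin must be known, because even an intact plug may be fused.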